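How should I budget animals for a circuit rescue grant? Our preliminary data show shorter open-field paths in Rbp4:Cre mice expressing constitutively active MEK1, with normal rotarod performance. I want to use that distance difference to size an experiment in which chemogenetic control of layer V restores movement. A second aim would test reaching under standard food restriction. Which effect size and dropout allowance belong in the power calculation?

Redesign both aims before calculating anything, replacing restriction with a brief fast and first testing whether the distance effect comes from cortex. Rbp4:Cre is also active in liver, which enlarges in these mutants. Liver disease can depress locomotion, so you may be powering a cortical rescue of a systemic problem. That possibility is untested, and normal rotarod performance does not exclude it. Deliver Cre-dependent active MEK1 locally to the cortex of Rbp4:Cre mice, and size the rescue from whatever effect remains.

A larger dropout allowance will not fix the second aim. Conventional mild restriction can make your existing mutants sick or kill them, at an unknown rate. Keep all groups freely fed apart from a 2-4 hour fast preceding each day's 5-minute session. Pilot two hours first, assess condition daily, and stop for veterinary advice if illness develops. Require at least 20 reaches during shaping, and score successes divided by attempts. Use that pilot's variability and exclusions in each genotype to budget your animals.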